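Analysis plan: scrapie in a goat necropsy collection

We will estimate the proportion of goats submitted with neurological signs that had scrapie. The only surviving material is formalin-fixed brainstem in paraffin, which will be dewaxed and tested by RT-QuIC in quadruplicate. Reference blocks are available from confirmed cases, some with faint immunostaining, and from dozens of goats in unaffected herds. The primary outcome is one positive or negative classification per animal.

Counting every goat that reacts at any dilution could inflate prevalence. Dewaxed tissue generally escapes inhibition at 10⁻² and 10⁻³, but uninfected brain may also give signal there. Laboratories disagree on this, so we will measure it locally.

To prevent carry-over, every block will receive two new blades, one for defacing and one for sampling. Reactive reference negatives and questionable study samples will be recut likewise, since contamination can survive a repeat that random signal would fail.

Reference tissues, matched for processing and formic acid exposure, will be titrated across 10⁻² to 10⁻⁸. Once recuts are complete, we will lock the dilution that best distinguishes the groups. Our initial candidate, borrowed from human brain, is 10⁻⁴ tissue (10% homogenate diluted 1:1,000).

Positivity will require two or more rising wells and an average peak fluorescence above the negative mean plus five standard deviations. Single-well reactions will prompt four additional wells, with all eight judged together. Independent known blocks will verify these settings. Goats reactive only at higher concentrations will be listed separately pending immunohistochemistry.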